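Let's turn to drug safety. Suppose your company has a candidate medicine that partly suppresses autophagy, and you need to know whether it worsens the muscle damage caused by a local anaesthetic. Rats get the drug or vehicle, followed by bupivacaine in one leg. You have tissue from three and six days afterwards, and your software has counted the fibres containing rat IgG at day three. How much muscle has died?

That count can't tell you, because a fibre may let antibody in and live. In injured mice with weakened autophagy, most of a section can take up IgG, even internalise dystrophin, and apparently recover. The evidence is narrow, so check your rats. Is a positive fibre normal in size and shape, with nuclei at its edge and no infiltrate around it? Call it leaky, and keep it out of your death count. Then look at that region on day six. Full-sized fibres with peripheral nuclei support survival, while small, centrally nucleated ones making embryonic myosin mean replacement.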